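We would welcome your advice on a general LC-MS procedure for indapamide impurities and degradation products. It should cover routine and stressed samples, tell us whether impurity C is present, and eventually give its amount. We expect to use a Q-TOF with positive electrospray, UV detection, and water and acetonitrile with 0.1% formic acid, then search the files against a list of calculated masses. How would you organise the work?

Put two masses on your list for impurity C, 147.0917 and 149.1073. The second is its calculated [M+H]⁺, but that ion may be faint while most of the signal sits at the first. With only the calculated entry, you could report the impurity as absent from a sample that contains it. Indapamide and 3-methylcinnoline need only their usual entries, 366.0674 and 145.0760.

Next, let a standard determine which ion you measure. Make up impurity C immediately before use and record a full scan at low collision energy. Draw the two ion traces separately, beginning with ±0.003 Da windows, and view them against the UV chromatogram.

Should both rise and fall with the main UV peak, make 147.0917 your first candidate, but retain whichever ion reproducibly gives the better signal-to-noise ratio in spiked matrix. Should 147.0917 be lacking or come out at another time, work with 149.1073. Should it be the sole ion, verify the standard by NMR or against a new lot and then use it, because an oxidised standard could otherwise mislead you.

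Then make retention time a requirement for every identification. The degradant 2-methylindol-1-amine gives 147.0917 through simple protonation, and the two ions have the same elemental formula. Inject that compound too, if you can source it, to confirm that the peaks separate.

For acid-stressed samples, add a negative-mode run for 4-chloro-3-sulfamoylbenzoic acid at 233.9633. Hydrolysis can occur without leaving detectable impurity C, so compare the amounts of products with the parent lost, using quantitative NMR, for example.

When you move on to amounts, confirm that the ratio of 147.0917 to 149.1073 is stable from low to high concentration and from early to late injections. With that confirmed, quantify on your chosen ion at the standard's retention time.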